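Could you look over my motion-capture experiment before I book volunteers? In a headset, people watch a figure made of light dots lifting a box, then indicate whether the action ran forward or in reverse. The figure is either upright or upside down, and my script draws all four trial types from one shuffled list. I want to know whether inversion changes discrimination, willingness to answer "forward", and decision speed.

Split that list by orientation. An upside-down figure already looks wrong, which may invite "reverse", and unpredictable flips may slow people down. Shuffling could therefore create two of your three effects.

Give half your volunteers all the upright trials first and the rest all the inverted trials first, with a rest before the change. Within each block, shuffle equal numbers of forward and reversed actions. A real discrimination advantage should survive.

This advice extrapolates from limited evidence on faces. To check it, randomly assign volunteers to either schedule and test whether their inversion effects differ.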